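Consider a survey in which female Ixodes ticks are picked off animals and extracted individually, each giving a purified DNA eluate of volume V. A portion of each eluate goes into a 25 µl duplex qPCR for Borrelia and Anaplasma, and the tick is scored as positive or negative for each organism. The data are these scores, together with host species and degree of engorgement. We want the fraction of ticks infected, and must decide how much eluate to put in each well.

An infected tick scores positive only if two things happen.

First, a copy must reach a well. With N copies in the eluate and a total tested volume v, the number sampled is approximately Poisson with mean Nv/V. The chance of at least one is 1 − exp(−Nv/V). Taken alone, this favours large volumes.

Second, the reaction must work. Extracts of host-collected ticks can inhibit it, even when the ticks are flat and a blood kit is used. Inhibition tends to be all or nothing, so we represent it by f, the fraction of extracts that fail at a given volume per well. Each target needs its own f. Treating the two events as independent gives, at best,

P(detection) = (1 − f) × [1 − exp(−Nv/V)].

For 100 copies in 100 µl, the bracket is 0.86 for one 2 µl well, 0.98 for two, and almost 1 at 10 µl. The larger load thus gains two percentage points over duplicates, while f may climb to tens of percent. We therefore start with duplicate 2 µl wells of undiluted extract, adding replicates for lighter infections.

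Evidence on f is mixed across laboratories, so it must be checked with your own reagents. Since surviving reactions have nearly normal Cq values, a Cq shift cannot measure it. We have to count failures.

1. Take 40–50 negative extracts spanning all hosts and feeding stages. Unfed ticks do not represent them.
2. Spike the master mix with 10,000 copies of each target per reaction, so that sampling cannot explain a blank.
3. Test each extract at 2, 5 and 10 µl against a spike-only control, recording failures per target as well as Cq.
4. Accept only a volume without failures, going lower if necessary. Solving (1 − f)ⁿ = 0.05 gives an upper 95% limit of about 3/n, which is why dozens of extracts are needed.
5. Retest negatives from larger volumes at the accepted one, then compute prevalence.

Do not divide prevalence by 1 − f instead, because a panel of negatives overrepresents inhibited extracts.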